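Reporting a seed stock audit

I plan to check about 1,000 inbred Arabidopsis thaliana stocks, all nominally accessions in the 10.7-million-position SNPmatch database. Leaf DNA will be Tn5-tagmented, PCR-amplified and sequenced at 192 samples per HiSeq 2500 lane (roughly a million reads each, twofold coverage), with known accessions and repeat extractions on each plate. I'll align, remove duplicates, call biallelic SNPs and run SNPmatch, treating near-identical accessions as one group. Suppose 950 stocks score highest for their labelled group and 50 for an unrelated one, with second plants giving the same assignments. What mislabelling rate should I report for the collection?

Twofold coverage stands out, because at 192 samples per lane many positions will be missed and many calls will rest on one or two reads. That would matter if you needed a reliable genotype at each site, but SNPmatch pools evidence across the genome. A million reads should still cover, roughly, millions of database positions, and unrelated accessions will differ at tens of thousands of those or more. Inbred plants are almost entirely homozygous, so one read usually gives the right allele, and scattered sequencing errors will not consistently favour an unrelated accession. Sparse data could confuse near-identical lines, but you have already grouped those. Your known accessions and repeat extractions check the workflow, and the second plants confirm the assignments.

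Report a mislabelling rate of **5% (50 of 1,000 stocks)**, defined as stocks matching an accession outside their labelled near-identical group. If these stocks are a random sample of a larger collection, add a 95% confidence interval of approximately 3.8% to 6.5%.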